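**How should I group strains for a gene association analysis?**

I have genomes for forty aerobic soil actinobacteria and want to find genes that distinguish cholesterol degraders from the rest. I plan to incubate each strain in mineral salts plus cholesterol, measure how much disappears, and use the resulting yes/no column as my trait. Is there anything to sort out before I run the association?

**Best answer:** Retest every "no" with methyl-β-cyclodextrin and separately with tyloxapol, starting around 1% and 0.1% if tolerated. Some actinobacteria attack cholesterol only with the right carrier, which differs between strains for reasons still unclear. Your single medium could put real degraders in the comparison group and blur the gene associations.

If a strain still does nothing, add another organic substrate and repeat with each carrier and with neither. Compare duplicate whole-culture extracts against matching uninoculated and steroid-free controls. Code reproducible removal in any condition as "yes," label the remainder "not detected," and then run the association.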